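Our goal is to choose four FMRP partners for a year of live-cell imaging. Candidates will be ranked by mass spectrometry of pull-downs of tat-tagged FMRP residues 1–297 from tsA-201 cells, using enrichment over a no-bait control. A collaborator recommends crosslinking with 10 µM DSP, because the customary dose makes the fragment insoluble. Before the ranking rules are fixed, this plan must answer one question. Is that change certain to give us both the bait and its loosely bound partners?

The change largely preserves the bait, but it does not guarantee extra partners. In these cells, 0.5–1 mM DSP puts most of the fragment in the pellet, so a conventional ranking would rest on the minority left in solution. At 10 µM, the fragment remains largely soluble and pull-downs recover known partners. How much crosslinking persists at that concentration is unsettled, and it might retain nothing beyond what an untreated sample yields.

Each replicate will therefore pair a 10 µM sample with a no-DSP sample, each with its own no-bait control. Washed cells will be treated in PBS for 30 minutes at room temperature, quenched in 20 mM Tris, pH 7.5, for 15 minutes, and extracted in cold 1% NP-40 buffer. We will immunoprecipitate from the supernatants and compare partner intensities relative to recovered bait.

We will take the four most enriched candidates from the 10 µM data if that dose improves partner recovery, and from the no-DSP data if it does not.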